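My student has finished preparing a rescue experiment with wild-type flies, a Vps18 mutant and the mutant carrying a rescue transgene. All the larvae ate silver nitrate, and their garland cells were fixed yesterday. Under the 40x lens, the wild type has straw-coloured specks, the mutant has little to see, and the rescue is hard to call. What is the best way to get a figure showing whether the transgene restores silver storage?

Those straw-coloured specks are probably silver inclusions that have not yet seen UV. Adjusting the contrast afterwards would do little to separate them from the bright background. A short exposure makes them brown for good, probably by reducing silver compounds to the metal.

Have your student focus on each group of cells by transmitted light, swing in the DAPI filter, and open the shutter of a warmed-up mercury lamp for a timed 10 seconds. Only then should the brightfield pictures be taken, at several depths for stacking. Choose the camera settings once, on treated wild type.

The mutant and rescue must get exactly the same exposure, or you could manufacture a rescue with light alone. Use one objective, one lamp setting and one diaphragm opening, and expose no cell twice.

As lamps vary, check the timing beforehand on spare wild type, comparing 0, 5, 10, 20 and 40 seconds overall and keeping the shortest that completes the change. Add an equally illuminated silver-free sample. Distinct brown granules in wild type and rescue, with few in the mutant, would support restored storage, though shade cannot give you a percentage.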